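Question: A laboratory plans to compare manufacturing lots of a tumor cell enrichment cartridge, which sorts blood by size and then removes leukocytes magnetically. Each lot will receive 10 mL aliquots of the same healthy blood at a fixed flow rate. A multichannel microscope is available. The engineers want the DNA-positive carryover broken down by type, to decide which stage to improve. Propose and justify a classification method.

Model answer: The product is defined by what the device fails to remove, so it cannot be assumed to consist of cells. A physical filter passes anything of suitable dimensions, and an affinity step ignores anything without its target. Large subcellular objects can therefore survive both.

In this cartridge, bare nuclei can follow the nucleated cells while carrying no surface antigens for the beads. An antibody-only scheme would leave them unexplained or encourage calling them erythroblasts. The engineers might then add erythroid depletion, which would not touch them. Their abundance cannot be deduced from the design, but they can approach half the background, well above erythroblasts.

The method should therefore detect them positively. Stain with DRAQ5, tumor markers, CD45/CD16, glycophorin A, CD41 and fluorescent concanavalin A. The lectin binds nuclear envelope glycans but also cell surfaces, so titrate it on isolated nuclei and intact cells.

After excluding tumor-marker-positive events, assign those with exactly one class stain. CD45/CD16 identifies leukocytes, and glycophorin A identifies erythroblasts. Continuous CD41 with matching morphology identifies megakaryocytes, whereas dots indicate attached platelets. Concanavalin A identifies bare nuclei, confirmed by absent cytoplasm in brightfield. These classes can cover over 90% of carryover. For every lot, report each per milliliter of input and as a fraction of background.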